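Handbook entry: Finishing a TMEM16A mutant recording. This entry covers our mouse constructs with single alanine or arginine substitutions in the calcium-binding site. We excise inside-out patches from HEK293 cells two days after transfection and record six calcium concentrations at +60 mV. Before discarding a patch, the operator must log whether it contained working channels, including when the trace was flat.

1. Finish with 10 mM CdCl₂ in chelator-free 140 mM NaCl and 10 mM HEPES, pH 7.2. Although about 1,000-fold weaker than calcium on wildtype, cadmium is much less affected by these mutations and needs no introduced cysteine.
2. Do not substitute calcium or strontium, because even 10 mM can miss mutants that cadmium opens.
3. Check washout and untransfected patches to exclude artifacts.
4. Log cadmium-only responses as working channels with impaired calcium activation. Log complete silence as inconclusive, because rundown can also cause it.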